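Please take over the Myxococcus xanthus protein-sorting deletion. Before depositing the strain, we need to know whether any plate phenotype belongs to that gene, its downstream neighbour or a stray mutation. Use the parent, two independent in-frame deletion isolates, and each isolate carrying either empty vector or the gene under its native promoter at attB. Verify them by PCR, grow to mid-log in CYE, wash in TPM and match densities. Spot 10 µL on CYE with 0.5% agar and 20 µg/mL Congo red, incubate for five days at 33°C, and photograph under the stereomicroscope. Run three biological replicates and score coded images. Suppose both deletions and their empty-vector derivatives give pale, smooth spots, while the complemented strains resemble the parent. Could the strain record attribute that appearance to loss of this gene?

For the record to be wrong, something other than loss of this gene would have to cause pale, smooth spots in both isolates and also disappear when the gene is returned. An effect on the downstream neighbour is the first candidate, since even an in-frame deletion can remove an internal promoter or disturb translational coupling. However, a copy of the deleted gene at attB would not repair that local damage, so restoration of the parental appearance argues strongly against it.

A stray mutation deserves thought because Myxococcus readily acquires motility and polysaccharide defects, and switching between yellow and tan forms can alter colour. Transformation also involves picking single colonies, which could select a variant. But such variation would have to track the deletion in two independent isolates, persist in both empty-vector derivatives and reverse in both complemented strains. That is very unlikely. The empty vectors also account for effects of integration at attB and of the resistance marker. Expression there may differ from that at the native locus, but this would mainly complicate a failed or partial rescue.

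The plate itself could shape the phenotype. Congo red binds extracellular material and can interfere with cohesion and social motility, while five days on soft nutrient agar allows growth, spreading and pigment to contribute to appearance. Pale spots therefore would not by themselves prove reduced exopolysaccharide or identify a mis-sorted protein. You are only attributing an appearance under stated conditions, though, and every strain meets the same dye and agar from a matched starting density. The TPM wash is shared too, and return to rich medium makes starvation-driven development an unlikely contributor.

I would go ahead as planned. Given that pattern, I would be highly confident in recording that loss of this gene causes pale, smooth spots on CYE with 0.5% agar and Congo red after five days at 33°C, reversed by complementation at attB. The risk of misattribution is small.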